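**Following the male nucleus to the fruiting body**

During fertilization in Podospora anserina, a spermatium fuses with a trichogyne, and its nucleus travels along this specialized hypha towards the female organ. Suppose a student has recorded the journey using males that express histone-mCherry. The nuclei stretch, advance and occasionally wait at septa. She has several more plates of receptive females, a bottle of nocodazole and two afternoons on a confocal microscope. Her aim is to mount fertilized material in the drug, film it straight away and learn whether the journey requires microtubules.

The outcome depends chiefly on the dose. Removing Podospora microtubules at the moment of mounting takes about 350 µM nocodazole, seven times the customary budding yeast concentration. Even at 175 µM, bundles should be expected to remain. They might go on supporting transport, so a borrowed yeast recipe risks a false verdict of microtubule independence. Why so much drug is needed is unknown.

**Stock.** Dissolve nocodazole in DMSO at 10 mg/mL (33 mM), with gentle warmth if required. Solvent content follows the relation % DMSO = 100 × final drug concentration / stock concentration. A 10 mM stock would therefore bring in 3.5% at the working dose.

**Mounting medium.** Include 10.5 µL of stock in each final millilitre to obtain 350 µM (105 µg/mL). Prepare it immediately before use and inspect it for crystals. Controls receive the same solvent content, about 1.1%.

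**Calibration.** Expose tubulin-GFP females to approximately 30, 45, 90, 175 and 350 µM, keeping the mount and the interval before imaging as they will be in the experiment. Examine trichogynes themselves, since their bundles are thicker than those of vegetative hyphae. Adopt the lowest concentration that clears them in time.

**Filming.** Fertilize these females with the histone-mCherry males and mount about four hours later. Record both colours, so that each nucleus can be judged alongside the microtubules of its own cell.

**Scoring.** Determine the proportion of nuclei that migrate, their leading-edge speed and their maximum length. Use complete recordings, because a wait at a septum resembles arrest. Uncoordinated jostling does not count as migration.

**Specificity.** Test for recovery after washout, look for leading edges tracking bundles in untreated cells, and remove actin separately with 25 µM latrunculin B.

Support for these doses is limited, the tubulin tag may affect sensitivity, and laboratories differ in what they find. The calibration is how each worker checks them.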